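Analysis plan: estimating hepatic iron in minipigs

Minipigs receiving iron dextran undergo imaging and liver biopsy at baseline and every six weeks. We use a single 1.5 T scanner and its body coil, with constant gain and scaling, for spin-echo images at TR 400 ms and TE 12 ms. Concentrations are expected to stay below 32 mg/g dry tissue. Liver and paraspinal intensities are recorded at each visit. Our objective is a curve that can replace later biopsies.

The primary predictor will be mean liver intensity alone, S. Under these steady, short-TR conditions, normalizing to muscle risks contributing more variation than it corrects.

The model will be ln(iron) = a + b × S, with a random effect for pig and signal-dependent residual variance. Predictions will be exp(a + b × S).

As prior support is limited, liver/muscle will be modeled identically and adopted only if it lowers error when entire pigs are held out. A phantom will monitor the stability on which the primary model depends.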